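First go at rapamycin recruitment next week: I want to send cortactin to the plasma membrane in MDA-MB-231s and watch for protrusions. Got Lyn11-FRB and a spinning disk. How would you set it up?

I'd use mCherry-FKBP-cortactin, leaving the C-terminal SH3 domain free, and transfect with twice as much Lyn11-FRB so the anchor isn't limiting. Plate sparsely on fibronectin-coated glass (10 µg/ml) and image at about 24 hours, after a few hours in low serum to quieten ruffling.

Pick dim cells and image at 37°C every 15 seconds, with Lifeact-GFP to follow the edge. Record five minutes of baseline, add rapamycin to 100 nM from a fresh, warm dilution, and continue for 30 minutes. Expect recruitment within minutes, clearest in a midplane.

These cells protrude anyway, so compare area gained against DMSO and against mCherry-FKBP plus rapamycin, which also covers mTOR inhibition. Cortactin alone may do little, so include an FKBP-Tiam1 GEF domain as a positive control.

If mCherry-FKBP moves but cortactin stays on actin, try freeing it with 500 nM latrunculin A for 15 to 20 minutes, then wash out, with rapamycin present throughout. Treat controls alike, since washout itself causes protrusions.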